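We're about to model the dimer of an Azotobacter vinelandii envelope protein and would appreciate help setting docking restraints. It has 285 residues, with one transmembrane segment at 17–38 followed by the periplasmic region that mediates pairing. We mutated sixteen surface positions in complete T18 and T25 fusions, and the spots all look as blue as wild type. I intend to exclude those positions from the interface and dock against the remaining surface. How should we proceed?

Hold off on excluding them. Anchored fusions can stay fully blue when a mutation weakens the interface, perhaps through high local concentration or bridging by other proteins. Your restraints could forbid the true contact. Obtain them instead from the periplasmic region expressed by itself in the cytoplasm.

1. Check suitability. The region must fold without periplasmic disulfides or cofactors, and the transmembrane segment must not drive association.
2. Clone roughly residues 36–285, adding no signal peptide. This is the change that matters most. Resist trimming to the globular core, because helices beside the membrane may make the contact.
3. Attach T18 and T25 at the N-terminal end, and build every substitution into both.
4. Establish that the wild-type pair is strongly blue against empty-vector controls. Try overnight spots at 30°C with 100 µM IPTG and 40 µg/mL X-gal. If it gives nothing, rely on crosslinking as described below.
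5. Plate the mutants with wild type and your existing constructs. A loss in the soluble format stands even when its anchored counterpart looks normal.
6. Immunoblot the negatives, and derive no restraints from degraded proteins.
7. Prepare several affected and unaffected mutants for an independent check, since this strategy has been supported for only one protein. In a full-length, cysteine-free background, place one cysteine at the candidate interface, within about 8 Å of its counterpart. Use a more distant site as a negative control, and verify that the original phenotypes persist.
8. Expose cells to 200 µM bismaleimidoethane on ice for 15 minutes, quench, and compare dimer bands against wild type. Less product can reflect either separation or a changed conformation.

Then dock, treating positions with supported defects as candidate contacts under soft restraints. Avoid strictly excluding the others, since an interface can tolerate some substitutions. If the model is meant to explain activity, measure that directly, because weaker pairing can accompany either a gain or a loss.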